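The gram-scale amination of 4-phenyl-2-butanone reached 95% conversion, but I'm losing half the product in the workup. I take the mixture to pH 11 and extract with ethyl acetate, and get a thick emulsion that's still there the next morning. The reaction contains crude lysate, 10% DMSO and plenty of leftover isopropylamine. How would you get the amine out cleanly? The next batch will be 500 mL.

Remove the protein before you basify, because denatured lysate is almost certainly stabilizing that emulsion. Acidify to about pH 2 with HCl, stir for 30 minutes with roughly 10 g of Celite per 500 mL, and filter through a Celite pad or centrifuge. Rinse the solids with dilute HCl to recover trapped amine.

Wash the acidic liquid once with MTBE to remove leftover ketone. Then cool it, bring it to pH 12 to 13 with NaOH, add salt to near saturation and extract with three 150 mL portions of MTBE. Your amine's pKa is around 10, so pH 11 is marginal, and ethyl acetate hydrolyzes in strong base. Invert gently, and work in the hood because isopropylamine will come off.

Wash the extracts twice with a little basic brine to remove DMSO, dry over sodium sulfate and evaporate at about 30 °C. Avoid prolonged high vacuum, which can take product too. For a solid, add HCl in ether once NMR shows the isopropylamine has gone, or both salts will precipitate.

Try this on 20 mL first, keeping every layer until the mass balance adds up. If it still emulsifies, centrifuge in solvent-compatible tubes. Your existing emulsion probably holds much of the missing product, so filter it through Celite, separate, and re-extract the aqueous layer at pH 12 to 13.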